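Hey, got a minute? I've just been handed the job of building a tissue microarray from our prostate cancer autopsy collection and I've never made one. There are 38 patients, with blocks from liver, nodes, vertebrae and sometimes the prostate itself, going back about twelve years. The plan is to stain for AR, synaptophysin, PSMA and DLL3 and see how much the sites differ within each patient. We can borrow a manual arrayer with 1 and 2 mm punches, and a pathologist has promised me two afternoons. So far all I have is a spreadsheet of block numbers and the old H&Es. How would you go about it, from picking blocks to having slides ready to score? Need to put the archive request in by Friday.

I'd use three 1 mm cores per site, from separate tumour areas, to distinguish variation within and between sites.

1. By Friday, request two blocks per site, plus autopsy dates, postmortem intervals and decalcification records (agent and duration). Favour undecalcified vertebral tumour, since acid can mimic marker loss. Prolonged strong acid may also create false membranous DLL3 staining with clone SP347.
2. Spend the first pathologist afternoon circling viable tumour, recutting H&Es that no longer match their blocks.
3. Map four or five asymmetric arrays of about 100 cores, spreading each patient across them. Include benign prostate, pancreas and DLL3-positive small cell carcinoma controls.
4. Practise on spare blocks, then punch, leaving 1 mm gaps. Anneal overnight at 37°C.
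5. Cut 4 µm sections onto charged slides and stain within a week, one run per marker.
6. Use the second afternoon to confirm tumour on the array H&Es and agree scoring. True DLL3 is typically granular and cytoplasmic, so call membranous-only staining after prolonged strong acid indeterminate and check undecalcified tumour, ideally from that lesion.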